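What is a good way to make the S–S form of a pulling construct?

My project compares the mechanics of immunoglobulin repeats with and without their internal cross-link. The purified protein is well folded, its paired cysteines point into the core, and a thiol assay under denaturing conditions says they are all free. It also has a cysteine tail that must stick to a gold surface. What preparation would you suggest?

Most people reach for peroxide alone, but cysteines tucked inside a fold can sit through days of it and stay mostly reduced. Supply a catalyst: 1 mM CuCl₂ with 0.3% peroxide should convert the majority overnight. Keep chelators and reductants out, and move from 4 °C to room temperature if conversion lags.

Afterward, 30–60 minutes in ice-cold 20 mM TCEP reopens the tail without breaking deeply buried links. Clean up on a sizing column. This is only a starting point outside titin, so verify shorter unfolding steps and an undamaged mass.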